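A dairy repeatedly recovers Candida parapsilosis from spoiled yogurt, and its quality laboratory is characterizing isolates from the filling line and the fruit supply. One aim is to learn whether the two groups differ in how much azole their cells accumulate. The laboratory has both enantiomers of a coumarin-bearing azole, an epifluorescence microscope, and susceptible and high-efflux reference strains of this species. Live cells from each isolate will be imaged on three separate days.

Add the probe while the cells are growing in rich broth, and keep them there until loading ends. Prepare each culture by diluting an overnight growth 1:50 into YPAD and shaking it at 30 °C for two hours. Begin with a two-hour exposure at 1 µM, then rinse and mount in PBS. The familiar rhodamine 6G routine of starvation followed by glucose is a poor template. With a coumarin azole it can yield dark cells whatever their pump activity, which would make isolates from both sources look resistant.

Validate this choice before processing the collection. It rests on limited observations in C. albicans, and the need for growth is an interpretation. Stain the two references in YPAD, plain PBS and PBS containing 2% glucose, and continue only where the susceptible one is bright and the high-efflux one is dim. Titrate to the minimum concentration giving distinct staining, because heavier doses can saturate.

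Next, set a single stopping time. Image the susceptible reference at intervals with each enantiomer. If the potent form climbs while the weaker levels off, treat the climb as the drug enhancing its own uptake, most likely through leaky membranes. In C. albicans this can begin after roughly two to three hours, but the timing here may differ. Stop ahead of that split, and favor the weaker form for any localization images needing more than two hours.

Compute signal = mean intensity of cells − mean intensity of background for every image. Average within each day and then across days, and compare the resulting isolate values by source. Include a day only if its susceptible reference stained, noting whether the usual endoplasmic reticulum pattern appears. Exclude isolates identified as other species, whose baselines differ.

Finally, test dim isolates for efflux by starving them in PBS, loading rhodamine and tracking its disappearance once glucose is supplied. Determine minimum inhibitory concentrations for all isolates, and base statements about susceptibility on those.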